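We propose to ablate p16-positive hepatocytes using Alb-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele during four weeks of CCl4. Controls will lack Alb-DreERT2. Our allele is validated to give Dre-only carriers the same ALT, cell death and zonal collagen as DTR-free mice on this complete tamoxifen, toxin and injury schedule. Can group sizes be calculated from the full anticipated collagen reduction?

**Review:** I checked whether an abundant lineage depends on one incomplete block, because small leaks accumulate over many cells and doses. In such designs, Alb-DreERT2 alone can permit toxin-induced fibrosis, probably by read-through of the remaining stop. That erodes the measured benefit and normally favours Alb-DreERT2 plus DTR controls given tamoxifen and toxin.

However, the stop must leak enough to cause injury. Your validation addresses exactly that, against complete absence of the receptor and under the intended dosing. It establishes functional tightness, as a dark reporter would not.

Keep the proposed controls, which match the p16 knock-in. Calculate numbers from the full anticipated reduction and the usual between-mouse variation, counting each animal as one replicate and treating both groups identically.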